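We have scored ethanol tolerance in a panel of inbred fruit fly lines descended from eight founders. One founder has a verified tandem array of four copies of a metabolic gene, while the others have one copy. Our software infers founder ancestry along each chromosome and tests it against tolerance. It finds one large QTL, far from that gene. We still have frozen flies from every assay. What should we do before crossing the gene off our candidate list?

Count the gene's copies in every scored line, using quantitative PCR on those frozen flies against a single-copy reference. Arrays can contract or expand without changing the surrounding ancestry, so your software may be grouping one-copy and four-copy lines together and diluting a real effect.

Within each genotype at the large QTL, regress tolerance on measured copies, because dosage may matter in just one background. Repeat among lines with the amplified founder's haplotype to control for linked variants. Keep the candidate unless the confidence intervals exclude a meaningful slope in each background.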